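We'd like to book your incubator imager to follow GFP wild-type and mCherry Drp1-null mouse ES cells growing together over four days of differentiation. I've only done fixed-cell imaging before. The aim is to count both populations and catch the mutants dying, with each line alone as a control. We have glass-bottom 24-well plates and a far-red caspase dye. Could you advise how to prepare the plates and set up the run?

I'd image every 15 minutes for four days, after a short pilot to check attachment, light tolerance and seeding density.

1. Coat the glass with laminin at about 10 µg/ml overnight, or fibronectin if your protocol uses it. ES cells stick poorly to gelatin on glass.
2. Seed triplicates of each line alone and a 50:50 mix at equal total density. Match your established assay, or pilot 10,000, 20,000 and 40,000 cells/cm². Crowding can protect the mutants, probably by using up the proline needed for their elimination. This may not hold in every setup, so choose the density with the clearest mutant loss and healthy controls. Leave the plate level for 15 minutes so that cells settle evenly, and fill spare wells with PBS.
3. Once cells attach, wash into 1 ml differentiation medium, ideally phenol red free and with the usual proline content (about 0.2 mM in N2B27). Add caspase dye at the supplier's live-imaging concentration. Include a dye-free well and a staurosporine-treated positive control.
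4. Equilibrate for an hour at 37°C and 5% CO2 with humidity before focusing.
5. Use 20x, autofocus and four to six fields per well. Capture transmitted light and far-red at every timepoint, and GFP and mCherry every 30 minutes, with minimal illumination. Check for mCherry bleeding into far-red.
6. Feed gently each day with warm medium containing dye, just after an acquisition, since feeding removes dead cells.

Cytoplasmic labels become hard to count in dense colonies, so measure area and run a duplicate plate for flow counts. That plate also reveals phototoxicity, to which mitochondrial mutants may be more sensitive. Book five days to cover setup.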